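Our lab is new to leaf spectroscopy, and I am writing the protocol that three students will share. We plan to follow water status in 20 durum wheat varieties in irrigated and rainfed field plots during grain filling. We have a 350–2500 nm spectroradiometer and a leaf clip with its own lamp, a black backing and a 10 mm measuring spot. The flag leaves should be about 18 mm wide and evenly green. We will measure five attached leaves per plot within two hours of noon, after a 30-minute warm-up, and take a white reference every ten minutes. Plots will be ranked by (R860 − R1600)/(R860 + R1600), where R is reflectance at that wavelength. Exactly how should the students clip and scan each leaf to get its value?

My first thought is to clip the middle of the blade, upper surface towards the lamp, and I want to see whether anything here spoils that.

I might tell students to avoid the midrib, but half of an 18 mm leaf is only 18/2 = 9 mm, less than the spot. Moving sideways would expose the black backing. Centring leaves (18 − 10)/2 = 4 mm on each side and includes the midrib consistently, which suits a ranking.

Could the backing distort the index? Leaves transmit at both wavelengths, but black returns very little of that light, so it is the right choice. Changing sunlight should not matter with a closed clip and its own lamp, and evenly green leaves give me no reason to hunt for a particular patch.

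Two risks remain. Rainfed leaves may roll and uncover part of the spot, and the lamp could warm and dry tissue held too long. Both can be handled while clipping.

I would therefore have each student choose a dry, undamaged main-stem flag leaf and find the point halfway between collar and tip. Without wiping off the wax, they should lay it flat against the black backing, upper surface facing the lamp and midrib through the centre of the spot, then close the clip fully. They should save one spectrum averaged from ten scans, using identical averaging settings throughout, and release the leaf. That spectrum gives the leaf's index, and the mean of five leaves gives the plot's value. Your warm-up and white reference schedule can stand.

My two precautions are to confirm that leaf covers the whole spot, gently unrolling it if needed, and to finish within a few seconds of closing. I am fairly confident this will give repeatable values, generally lower in rainfed plots, although varietal leaf thickness will also influence the ranking.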